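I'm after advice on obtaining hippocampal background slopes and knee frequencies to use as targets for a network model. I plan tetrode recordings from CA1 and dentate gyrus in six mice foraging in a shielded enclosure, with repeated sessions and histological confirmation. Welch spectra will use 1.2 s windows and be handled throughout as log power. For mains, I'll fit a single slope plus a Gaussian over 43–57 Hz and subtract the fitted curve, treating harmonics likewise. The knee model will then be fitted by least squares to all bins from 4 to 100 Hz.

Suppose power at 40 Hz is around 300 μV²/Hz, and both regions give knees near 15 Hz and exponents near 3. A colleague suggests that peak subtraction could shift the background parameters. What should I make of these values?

Don't use those values as targets, because this subtraction will distort them. Your fitted curve includes the local slope, so subtracting it removes the background along with the mains peak. Log power over 43–57 Hz will sit near zero, or 1 μV²/Hz, where you would expect roughly 150. That is a hundredfold trough across about 15% of your bins, with another approaching 100 Hz from the harmonic. Least squares will chase these troughs, probably inflating the exponent and displacing the knee. Both regions share the artefact, so their agreement offers no reassurance. Go back to the original spectra, subtract only the Gaussian or exclude the contaminated bins, and refit.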